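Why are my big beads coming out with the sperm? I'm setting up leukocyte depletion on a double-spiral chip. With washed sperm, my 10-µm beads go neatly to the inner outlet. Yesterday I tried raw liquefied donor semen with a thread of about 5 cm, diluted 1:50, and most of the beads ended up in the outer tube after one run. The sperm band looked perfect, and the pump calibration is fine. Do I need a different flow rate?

Keep your flow rate and rerun the outer fraction, discarding the inner each time. Viscous semen can displace large beads outward even at 1:50 while sperm focus normally. The first pass or two mainly condition the fluid, possibly by clearing gel-like material, and purification comes afterward. Start with four passes from 50 mL, provided your dead volume is below the roughly 3 mL remaining. Count beads every pass and look for their return to the inner wall. If they stay out, dilute further or prewash. Evidence is limited, so confirm with real leukocytes.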